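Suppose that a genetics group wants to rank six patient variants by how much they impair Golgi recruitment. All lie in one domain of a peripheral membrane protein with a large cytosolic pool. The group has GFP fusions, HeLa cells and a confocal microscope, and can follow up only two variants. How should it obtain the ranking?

The quantity sought is a balance between free and anchored material. Chemical preservation can upset such a balance, because components do not all survive it equally. In resin-embedded muscle, for example, X-ray peaks from filaments can persist while collagen's are lost, though the reason is unknown.

Here, fixation and detergent could leave a small bound remnant looking like normal recruitment, probably by extracting cytosolic protein. A severe variant might be dropped while an equally impaired one looks dispersed. Processing can also remove true targeting and incriminate a harmless variant.

The group should therefore rank variants, and judge the domain's importance, by the Golgi's share of fluorescence in living cells. Match expression near endogenous levels, label with BODIPY TR ceramide, and image at 37°C. Using marker-defined masks, divide background-subtracted Golgi GFP by whole-cell GFP in 20–30 cells per variant, and compare with wild type. Because the artefact is not seen consistently across laboratories, check each variant after processing as well before using fixed images in the follow-up.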